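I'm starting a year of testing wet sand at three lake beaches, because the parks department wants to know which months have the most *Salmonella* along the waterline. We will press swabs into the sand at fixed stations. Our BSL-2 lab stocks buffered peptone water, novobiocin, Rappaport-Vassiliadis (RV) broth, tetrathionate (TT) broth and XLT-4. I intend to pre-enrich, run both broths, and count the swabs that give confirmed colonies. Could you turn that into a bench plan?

Add one XLT-4 plate per swab, streaked straight from the pre-enrichment. With surface water, RV and TT can both come up empty even though that plate grows *Salmonella*. The loss may be a tenth or more of positives and can cluster for months, so your apparently cleanest season could simply be the one when the broths work worst.

1. Incubate each swab with shaking for 20–24 hours at 42°C in 100 mL buffered peptone water containing 40 mg/L novobiocin.
2. Make the direct streak as soon as that finishes. If it has to wait for the broth results, keep the flask refrigerated, though storage may cost you cells.
3. Add 0.1 mL of pre-enrichment to 10 mL RV and 1 mL to 10 mL TT. Give them 20–24 hours, using 37°C for TT and the customary 42°C for RV. Keep both, since direct plating is unproven as a substitute.
4. If you can get modified semisolid RV, inoculate it with 0.1 mL and hold it at 37°C for 20–24 hours.
5. Plate the broths and any spreading growth separately on XLT-4. Keep all XLT-4 plates at 37°C and inspect them at 24 and 48 hours.
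6. Purify up to three suspects and verify them by agglutination or PCR.
7. Call a swab positive on a verified isolate from any route, even if serotyping later fails. Reserve "not detected" for swabs negative everywhere, including the direct plate.

Use identical routes all year, or a change of method will look like a trend.

The evidence is narrow and does not cover sand. Your gain may also depend on RV temperature, and competitors could crowd the direct plates. A healthy control strain will not settle this, so record results by route. Each month, calculate the share of all positives that both broths missed, and see whether including them changes which months rank highest.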